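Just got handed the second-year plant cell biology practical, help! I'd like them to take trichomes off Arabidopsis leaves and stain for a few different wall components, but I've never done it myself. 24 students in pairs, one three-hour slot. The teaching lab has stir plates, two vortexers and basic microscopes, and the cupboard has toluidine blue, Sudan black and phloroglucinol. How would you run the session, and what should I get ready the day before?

I'd have each pair isolate trichomes by stirring, then try all three stains. Start toluidine blue first and allow an hour, because gently stirred trichomes take it up slowly, probably owing to their undamaged walls. Sow now, as you'll want about five plants per pair, four to five weeks old, plus spares. Col-0 is ideal, but avoid glabrous lines.

Allow 15 minutes for briefing, 50 for isolation, 70 for toluidine blue (doing and viewing the other stains meanwhile), 25 for final observation and 20 for discussion and clearing up. Students stir leaves for 30 minutes in 50 mL PBS with 50 mM EDTA, pH 7.5, pour through a tea strainer, then collect and rinse the trichomes on 100 µm mesh.

Give toluidine blue (0.05% in water) its hour in a tube in the dark, then rinse in water, for purple pectin. Give Sudan black (0.1% in 70% ethanol, filtered) ten minutes, then rinse briefly in 50% ethanol, for dark cuticle. For lignin, have a demonstrator freshly mix two parts 2% phloroglucinol in ethanol with one part concentrated HCl and apply it in the fume hood. Expect faint pink at best, so include stem sections as a positive control, and look promptly. Everyone needs gloves and goggles.

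The day before, make the buffer and dye stocks, cut pipette tips wide and run the whole thing yourself. Refrigerate a large, washed batch of trichomes so that any pair whose prep fails can carry on. Release these by vortexing with fine glass beads in the same buffer, so that they need only about five minutes in toluidine blue.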